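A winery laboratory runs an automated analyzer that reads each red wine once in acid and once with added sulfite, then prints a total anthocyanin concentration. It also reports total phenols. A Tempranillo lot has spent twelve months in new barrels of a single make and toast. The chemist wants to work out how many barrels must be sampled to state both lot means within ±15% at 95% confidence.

Each anthocyanin result arises as a difference, A = T − kR, where T is color in acid and kR is scaled sulfite-resistant color. Across barrels, Var(A) = Var(T) + k²Var(R) − 2kCov(T,R). As pigment polymerizes, A shrinks, but its standard deviation need not. Its coefficient of variation (CV) can reach 30–50% in matched barrels, about ten times that of phenols or color intensity.

Averaging m replicates gives observed CV² = barrel CV² + assay CV²/m, so rerunning the analyzer leaves the barrel term untouched. Averaging n barrels gives a percentage half-width d = t × CV/√n. Therefore n = (t × CV/d)², where Student's t has n − 1 degrees of freedom. For d = 15, a CV of 37% requires about 26 barrels, whereas three or four cover phenols.

Because the count grows roughly with CV², pilot liquid chromatography or the pH-differential assay before expanding sampling or giving up anthocyanins. Their CVs in other wines can be 3–10%, implying five barrels or fewer. That gap is unexplained and thinly documented, so check it on shared samples.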